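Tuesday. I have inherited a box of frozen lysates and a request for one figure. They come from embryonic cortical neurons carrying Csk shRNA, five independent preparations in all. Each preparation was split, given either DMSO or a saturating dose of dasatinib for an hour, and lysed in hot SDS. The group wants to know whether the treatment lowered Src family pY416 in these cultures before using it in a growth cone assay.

Csk knockdown in neurons makes me pause over using lysates. If I were comparing knockdown with scrambled, the change could be confined to kinase near the plasma membrane, with unaffected internal Fyn probably drowning it out. I would need fresh cells, surface biotinylation, lysis without SDS, and a comparison of pull-down with input pY416. These boiled samples would be useless for that.

But both arms here have the same shRNA. What differs is dasatinib, which enters cells and inhibits Src and Fyn directly, wherever they sit. At a saturating dose, the perinuclear kinase is inhibited along with the kinase at the surface. That leaves no large untouched pool to hide the effect, so an ordinary blot answers the question.

Here is what I will do.

1. I will measure protein with an assay compatible with the lysis buffer, then run a dilution series of a DMSO sample to find an unsaturated load.
2. I will load equal amounts, keeping each treated sample next to its own vehicle control, then transfer and record a total protein stain.
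3. I will block in BSA and probe for pY416, with total Src and Fyn on a parallel blot to see whether kinase abundance has shifted.
4. I will subtract background, correct each blot for loading, and express pY416 relative to total kinase.
5. I will plot all five pairs and run a paired t test on the log values, reporting the fold change with its confidence interval. If treated bands are too faint to quantify, I will report them as below that limit instead of forcing a ratio.

The legend should say Src family pY416, because the antibody does not separate Src from Fyn. I do not need new cultures, and I can start the dilution series this afternoon.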